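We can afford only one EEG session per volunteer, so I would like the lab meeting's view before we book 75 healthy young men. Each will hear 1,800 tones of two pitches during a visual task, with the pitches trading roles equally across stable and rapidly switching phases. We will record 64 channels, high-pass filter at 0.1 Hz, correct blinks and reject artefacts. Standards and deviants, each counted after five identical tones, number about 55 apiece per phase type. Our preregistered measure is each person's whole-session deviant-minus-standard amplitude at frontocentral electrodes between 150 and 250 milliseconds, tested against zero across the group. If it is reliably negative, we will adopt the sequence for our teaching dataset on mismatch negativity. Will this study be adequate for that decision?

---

About 55 trials per condition sounds thin for a response of only a microvolt or two, but the preregistered measure pools both phase types, giving about 110 standards and 110 deviants. If rejection leaves 90 of each and single-trial noise is around 10 microvolts, each person's difference has a standard error near 1.5 microvolts. Allowing another microvolt of true variation between people gives a spread of about 1.8, and dividing by the square root of 75 gives a group standard error near 0.2. Even a one-microvolt effect would sit almost five standard errors from zero, so one session each is enough.

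Could a negative difference simply reflect the two pitches evoking different responses? They trade roles equally, so each contributes to both averages and that difference cancels. Adaptation to the repeated tone can still contribute, but it is part of the conventional deviant-minus-standard response. Separating it from prediction error would matter for a claim about mechanism, which this decision does not require.

I also wonder whether rapid switching could weaken the response enough to dilute the average. Both tone types are counted after five identical tones, however, so a local regularity has been established in either phase. Even if a 1.5-microvolt effect were halved during switching, the pooled value would exceed one microvolt and remain readily detectable.

That leaves the chance of missing or obscuring the component in the recording. Mismatch negativity is typically largest frontocentrally at about 150 to 250 milliseconds, and a 0.1 Hz high-pass filter barely distorts it. The visual task draws attention from the tones, limiting overlap from target-detection responses, while the fixed window prevents anyone from selecting a favourable stretch of noise.

I am confident the study is adequate for deciding whether this sequence gives a group-level mismatch negativity for your teaching dataset. Go ahead and book the volunteers as planned.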